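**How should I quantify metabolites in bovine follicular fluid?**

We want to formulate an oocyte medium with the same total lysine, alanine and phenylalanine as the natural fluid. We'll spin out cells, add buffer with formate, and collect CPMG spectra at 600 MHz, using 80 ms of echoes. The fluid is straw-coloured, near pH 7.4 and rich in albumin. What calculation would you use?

**Best answer**

You're asking for the whole amount from a technique that favours freely moving molecules. Wherever a solute keeps docking on something bulky, its signal fades faster, and less survives to be recorded.

Albumin supplies the docking sites here. In plasma, CPMG can hide up to half the lysine, and if your fluid behaves similarly, a recipe based on raw areas would be too lean.

Use the peak widths as well as the areas, since fast-exchange binding broadens a line as it depletes it. Obtain visible concentrations against a reference that protein can't affect, which rules out internal TSP. Then run protein-free standards, keeping buffer, temperature and apodization the same. In each spectrum, calculate B, the metabolite's half-height width in Hz minus its standard width, minus the amount by which non-binding formate is wider than in the standard. That last term removes shimming differences. Multiply the visible value by about 1 + 0.567 × B.

Treat this as provisional for follicular fluid. Compare a few corrected results with methanol-extracted aliquots, and adopt the correction if they match to around 10%.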